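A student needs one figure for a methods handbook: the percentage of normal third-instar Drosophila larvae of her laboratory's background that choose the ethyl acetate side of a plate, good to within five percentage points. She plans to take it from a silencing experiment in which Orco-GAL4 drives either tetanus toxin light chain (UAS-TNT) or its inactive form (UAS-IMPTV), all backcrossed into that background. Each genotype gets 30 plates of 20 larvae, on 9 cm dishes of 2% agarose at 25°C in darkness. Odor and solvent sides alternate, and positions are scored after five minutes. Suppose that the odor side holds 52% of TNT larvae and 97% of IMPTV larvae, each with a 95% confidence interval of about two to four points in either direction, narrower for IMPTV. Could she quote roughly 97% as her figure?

The IMPTV larvae are transgenic, so I need to ask whether anything they carry could move them more than five points from normal. GAL4 and the inactive light chain are foreign proteins that might burden olfactory neurons, and the insertions might disrupt something. But impairment should lower attraction, and at 97% only three points remain above them. Even if normal larvae were perfect, her figure would be close enough.

The error that matters would therefore be an enhancement, with normal larvae below about 92%. IMPTV does not appreciably cleave synaptobrevin, and I see no good reason for it to sharpen chemotaxis. The constructs probably carry mini-white, which could alter behavior in a white mutant background, but darkness removes the visual route, and nothing here points to a sizeable effect by another. Backcrossing deals with most other genetic differences.

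Could the plate be supplying some of the preference? Agarose offers moisture and traction, but equally on both halves. Alternating sides cancels a fixed temperature or room gradient. The solvent could have an odor of its own, but the comparison with solvent is part of what the assay defines. The TNT larvae, at 52%, also give no sign of a side bias when Orco neurons are silenced. Ethyl acetate evaporates quickly and its effect depends on dose, which ties the figure to her dilution and five-minute endpoint without making it wrong.

Larvae sharing a dish may influence each other, so 600 animals need not be 600 independent choices. Still, there are 30 plates, and an interval of about two points leaves room within her tolerance.

I am fairly confident that the control stands in well for normal larvae here. She can quote roughly 97%, describing it as measured in backcrossed Orco-GAL4/UAS-IMPTV controls at her odor dose and assay conditions.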